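A cell biologist would naturally assume that mouse fibroblasts immortalised with large T protein have no working p53, since large T inhibits this damage-response regulator. Yet severe, lasting DNA damage can still induce p53's target genes, probably because enough of the protein escapes restraint.

A parasitologist might likewise call a Toxoplasma strain non-replicating because it needs added uracil in culture. One such strain nevertheless multiplies slowly in immunodeficient mice, probably on traces of host uracil. In both cases, an absolute label conceals a remainder large enough to matter.

**Exercise**

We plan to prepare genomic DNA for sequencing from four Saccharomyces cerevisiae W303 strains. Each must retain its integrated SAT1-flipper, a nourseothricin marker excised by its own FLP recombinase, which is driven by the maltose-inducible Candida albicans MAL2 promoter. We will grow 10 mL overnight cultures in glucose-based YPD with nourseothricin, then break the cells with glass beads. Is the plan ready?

**Solution**

The plan treats an uninduced enzyme as an absent one, although restraint often leaves activity behind. Glucose corresponds to large T or to withholding uracil, and FLP to the activity that persists. The promoter is leaky in S. cerevisiae, so cells probably keep excising their resistance and stop growing in the drug. The harvest may be too small for sequencing.

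The growth step therefore needs replacing. Strains with this cassette grow poorly in nourseothricin broth but can be propagated on selective agar, a difference known from observation. Simply omitting the drug could let marker-free cells accumulate.

Streak on YPD agar with 10 or 75 µg/mL nourseothricin, at a dose that stops the parent. Spread single colonies as 2 × 2 cm patches on fresh selective plates, grow for one to two days at 28–30 °C, and scrape into water for extraction. For more DNA, make more patches.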